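An expectation built on one kind of specimen preserves that kind's properties, and makes unfamiliar specimens seem more similar to it than they are.

In anaesthetised rats, adult recordings place the polarity reversal of slow cortical waves about 400 micrometres down. In two-week-old animals it lies around twice as deep, because deep currents dominate until the middle layers mature. An electrode placed by adult standards misses it.

In NMR, standard proton exchange rates suggest studying a labelled hyaluronan sugar near pH 8. Its optimum is above 9, probably because its two linker protons exchange at unusual rates. A narrow screen never reaches the best conditions.

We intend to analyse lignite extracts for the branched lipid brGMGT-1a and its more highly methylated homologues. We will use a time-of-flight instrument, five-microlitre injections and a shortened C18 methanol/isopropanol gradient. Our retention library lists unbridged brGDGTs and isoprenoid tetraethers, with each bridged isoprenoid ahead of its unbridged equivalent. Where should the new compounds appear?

All the library's knowledge of bridging comes from one lipid class, so its predictions will imitate that class. Its isoprenoids are the counterpart of the adult cortex and the standard rates. Suspect that it will place the targets too early and produce false absences.

On a long gradient with marine extracts, brGMGT-1a elutes after brGDGT-1a, as a doublet delayed by about 0.4 and 0.7 minutes. The cause is unknown. Provisionally expect near co-elution, slightly late, although lignite and a shorter gradient may change the spacing or splitting.

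1. Locate brGDGT-1a at m/z 1022.010.
2. Extract 1019.994 near 3 ppm, inspecting the anchor's tail first and then the full trace.
3. Require MS/MS evidence of suppressed alkyl-chain loss.
4. Verify each higher homologue separately, comparing a characterised extract in normal and reversed phase before entering any offset in the library.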